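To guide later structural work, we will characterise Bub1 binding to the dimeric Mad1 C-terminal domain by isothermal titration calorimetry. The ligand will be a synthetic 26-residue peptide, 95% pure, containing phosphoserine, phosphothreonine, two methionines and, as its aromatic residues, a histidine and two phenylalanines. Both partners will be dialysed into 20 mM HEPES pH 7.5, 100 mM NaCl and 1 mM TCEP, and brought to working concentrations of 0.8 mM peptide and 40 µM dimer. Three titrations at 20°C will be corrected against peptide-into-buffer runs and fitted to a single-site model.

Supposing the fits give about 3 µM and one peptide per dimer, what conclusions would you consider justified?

Your fitted stoichiometry is effectively a comparison of two concentrations, measured in different ways, so their errors won't cancel. Without tryptophan or tyrosine, the peptide can't be quantified at 280 nm, and neither the buffer subtraction nor three titrations from one stock would expose a wrong value.

The question is whether that could disguise two peptides per dimer as one. For that to happen, the syringe would have to hold about 1.6 mM when you believed it held 0.8 mM. The usual errors run the other way: weighed peptide includes water, counterions and impurities, and some may be lost in dialysis. These make the true concentration lower and the apparent stoichiometry higher. A rough error of 20 to 30% would shift the affinity and molar enthalpy by a similar proportion, but wouldn't turn two into one. Amino acid analysis of the dialysed stock would tighten those values.

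On the protein side, two sites could look like one if only half the Mad1 were competent to bind, or somewhat less once you allow for overestimated peptide. That is a large loss for a soluble, well-behaved domain, and I wouldn't assume it without signs of aggregation or degradation.

The titration itself is well placed. With 40 µM dimer and a 3 µM dissociation constant, the c value is about 13, enough to define both affinity and stoichiometry. A second site of similar affinity would be counted, although a much weaker one could be missed.

I would conclude that the phosphopeptide binds with low-micromolar affinity, about 3 µM, and that one peptide binds per Mad1 dimer under these conditions. That is a sound basis for the structural work. It doesn't tell you whether the cause is a shared site, asymmetry or negative cooperativity, and it doesn't exclude a second peptide binding at the millimolar concentrations used in crystallisation.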